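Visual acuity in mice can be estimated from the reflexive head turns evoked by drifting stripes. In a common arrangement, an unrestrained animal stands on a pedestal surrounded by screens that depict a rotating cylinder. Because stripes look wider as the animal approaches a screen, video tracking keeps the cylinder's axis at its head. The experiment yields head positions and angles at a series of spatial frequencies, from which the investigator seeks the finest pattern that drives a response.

The significant feature of this arrangement is that animal and display each respond to the other. Relocating the axis enlarges the stripes on one side, and rapid enlargement can resemble a looming threat. A startled mouse moves its head, which relocates the axis and startles it anew. Even accurate tracking can sustain this oscillation, which interrupts the reflex and may depress measured acuity. The axis should therefore follow more slowly than noise suppression alone requires.

Compute the center c from head position p as c[t] = (p[t] + ... + p[t−N+1])/N, initializing every buffer entry to the first valid position. Begin with a window of about 0.7 seconds, or 20 frames at 30 Hz, which lags by about 0.3 seconds. Do not apply it to stripe rotation or to the head angles being scored. Speed-adaptive filters are unsuitable because they smooth least during sudden movement, and dead zones likewise transmit large jumps.

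Next, tune the window with living animals, as neither a dummy nor a recording can be startled. Record head and axis positions, and extend the window gradually until shifts and abrupt head movements stop provoking each other. This step matters most, because the starting value rests on limited observation and is not an established optimum. Use the final setting for all groups, and reexamine behavior whenever software, frame rate or latency changes.

The price is a temporary fractional error in spatial frequency of up to about d/D, where d is the head's offset from the axis and D is screen distance. An offset of 10 mm at 250 mm gives 4%. A pedestal about 5 cm across keeps offsets small.

To validate the setup, calculate the proportion of frames in which head velocity lies within 9°/s of a 12°/s stimulus. Subtract chance, found by scoring stationary gratings against the same velocity trace. Fit a logistic to the descending limb of the spatial frequency curve and read acuity at half-maximum. Healthy C57BL/6 mice should respond best near 0.2 cycles/degree, with acuity near 0.4.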